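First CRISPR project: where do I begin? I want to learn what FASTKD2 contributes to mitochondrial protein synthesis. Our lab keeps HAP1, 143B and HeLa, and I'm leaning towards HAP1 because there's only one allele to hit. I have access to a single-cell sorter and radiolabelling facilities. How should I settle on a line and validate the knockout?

Best answer: You're choosing a host for how easily a gene can be cut, which tells you nothing about whether the host uses that gene. Any loss-of-function test needs some function there to lose. Otherwise validation can look perfect, with a mutated sequence and no protein, although the protein was missing all along.

That is a real possibility with your pairing. HAP1 stocks can express five FASTK members yet show no FASTKD2. You'd get clean clones with unchanged translation, and conclude that it contributes nothing. Experience differs between labs, and nobody knows how common the absence is, so let your own cells decide:

- Before buying guides, do RT-PCR and westerns for all six members on your HAP1. Put 143B in the next lane, since it expresses FASTKD2 and will reveal a bad antibody or primer pair.
- Blot a mitochondria-enriched fraction as well as total lysate, and use a mitochondrial protein as the loading control.
- If HAP1 is negative, edit 143B instead. To stay with HAP1, introduce FASTKD2 and compare against empty vector.
- Whichever line you edit, validation should show a band in the parent that disappears in the clones. Probe the five relatives again at that point, because a drop in one could contribute to your phenotype and a rise could hide it.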